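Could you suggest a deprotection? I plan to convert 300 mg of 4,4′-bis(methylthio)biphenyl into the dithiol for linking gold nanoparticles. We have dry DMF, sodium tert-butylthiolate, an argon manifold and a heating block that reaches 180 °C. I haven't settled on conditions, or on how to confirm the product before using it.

Stripping those methyls takes harsh treatment, and harsh treatment can alter more of a molecule than intended when another reaction is within reach. Even an aryl azide, supposedly idle until its click partners arrive, can bond to a sufficiently reactive protein cysteine.

Your compound resembles a troublesome one: hot thiolate can convert a 2,2′-bis(methylthio)biaryl mainly into a dibenzothiophene, with one sulfur expelled. For that isomer, you would count sulfurs before considering oxidation state and watch for a deshielded bay proton. But closure needs sulfur next to the bond joining the rings. Yours are at the far ends, where neither can form that bridge.

Use the ordinary method. Heat with excess sodium tert-butylthiolate in dry DMF at about 160 °C under argon until demethylation is complete, cool, and acidify with HCl in the hood. Confirm by NMR that SH has replaced SMe, and store the dithiol under argon.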